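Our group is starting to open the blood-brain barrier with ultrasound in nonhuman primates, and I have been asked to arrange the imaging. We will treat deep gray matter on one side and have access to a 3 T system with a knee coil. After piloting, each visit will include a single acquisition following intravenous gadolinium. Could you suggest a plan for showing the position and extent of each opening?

The choice that matters most is the sequence, because contrast will be in both the leaky tissue and the bloodstream. MPRAGE can camouflage subtle enhancement, and FLASH, despite its flatter background, shows vessels that resemble leaks. Choose T1-weighted 3D variable-flip-angle turbo spin echo, sold by Siemens as T1-SPACE, which darkens flowing blood while preserving stationary enhancement.

1. Obtain your anatomical MPRAGE ahead of the injection.
2. Load the T1-SPACE preset and enter a TR of 700 ms, a TE around 6.4 ms and 0.5 mm isotropic voxels.
3. Inject 0.1 mmol/kg. Find a suitable scan delay during piloting, then standardize it along with the time since sonication.
4. Coregister the images and contour all enhancing patches along the beam.
5. Make sure major vessels are dark, consult the untreated side, and use three views to rule out choroid plexus and sluggish veins.

This has modest support and has not helped consistently across sites. Test it against post-contrast gradient echo in your pilots, reversing the order between visits, and see which separates target from background better.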